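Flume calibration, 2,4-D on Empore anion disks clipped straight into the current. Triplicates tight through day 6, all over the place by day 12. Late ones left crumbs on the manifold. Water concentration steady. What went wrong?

Most likely the current eroded your disks. Empore is sorbent held in a soft PTFE web, and prolonged flexing and scouring can shed particles along with their 2,4-D. That fits both the crumbs and the late scatter.

1. To confirm erosion, compare late disks with an unused one under a hand lens, looking for thinning and damage at the clips and upstream edges. Rerun in rigid holders with a solid backing and a prewetted 0.2 µm polyethersulfone membrane over the face, excluding air bubbles.

2. Biofilm may be contributing, especially if the disks are slimy or stained and the crumbs are brown. The membrane helps here too, as does shading the flume.

3. Drying or hard suction could have cracked already weakened disks, making elution uneven. Re-elute them by soaking in your usual eluent, and suspect this if the low ones release much more. Use gentle vacuum next time.

The membrane lowers the sampling rate and may add a lag, so recalibrate fully, pulling triplicates on days 2, 4, 6, 9, 12 and 14. Include three bare disks to day 12 as a direct check.

For this run, fit only the data through day 6, provided uptake is linear. If you need bare disks for sensitivity, keep field deployments within that window at similar flow.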